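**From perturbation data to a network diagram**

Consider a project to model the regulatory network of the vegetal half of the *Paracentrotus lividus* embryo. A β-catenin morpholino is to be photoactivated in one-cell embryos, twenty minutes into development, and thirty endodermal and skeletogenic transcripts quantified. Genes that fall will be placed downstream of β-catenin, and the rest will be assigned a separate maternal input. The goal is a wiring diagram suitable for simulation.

Every omitted connection in such a diagram is a claim of independence, and this design cannot support those claims. It removes endoderm expression and animalizes most embryos, yet leaves skeletogenic transcripts near their usual abundance. Since those transcripts disappear when the block precedes fertilization, the model would wrongly detach an entire lineage from β-catenin.

The data for wiring should come from eggs injected with plain morpholino before they are fertilized. Compare them with controls and with the photoactivated series, and require loss of both *tbr* and *foxA* before interpreting other genes.

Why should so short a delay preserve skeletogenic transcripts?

The reason has not been settled. Protein translated just after fertilization may be enough to switch the genes on, or the released morpholino may act slowly or incompletely. The earlier block works in either case. Because any lag or leak prolongs synthesis, twenty minutes must not enter the model as the maximum period of translation required.

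Place every gene removed by the early block downstream of β-catenin. Omit that dependence only when both qPCR level and in situ pattern remain unchanged under the same block.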